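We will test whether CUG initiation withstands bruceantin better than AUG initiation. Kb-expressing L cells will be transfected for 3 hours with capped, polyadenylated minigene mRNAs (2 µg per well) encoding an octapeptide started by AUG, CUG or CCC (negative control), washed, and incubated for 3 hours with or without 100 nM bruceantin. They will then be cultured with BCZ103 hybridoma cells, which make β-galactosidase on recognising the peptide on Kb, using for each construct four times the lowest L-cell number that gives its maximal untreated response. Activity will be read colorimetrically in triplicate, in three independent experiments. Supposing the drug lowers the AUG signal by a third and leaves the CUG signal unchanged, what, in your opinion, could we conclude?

We could conclude that bruceantin reduces presentation from the AUG construct, but not that CUG initiation resists it, or by how much the two differ.

Using four times the saturating L-cell number puts both assays on the plateau, where substantial peptide loss can leave the hybridoma response unchanged. CUG output could fall by half or more unnoticed, while AUG output might fall only slightly further and slip off the plateau. The constructs may also differ in peptide per cell, so equal cell excess does not guarantee equal headroom. Replication cannot fix this.

Titrate treated and untreated L cells for each construct, and compare the shifts in the rising portions of the curves.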